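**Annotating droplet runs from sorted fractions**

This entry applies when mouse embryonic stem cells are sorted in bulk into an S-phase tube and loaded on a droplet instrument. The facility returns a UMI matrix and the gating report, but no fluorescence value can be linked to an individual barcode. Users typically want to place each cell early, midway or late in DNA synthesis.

The usual first move is default Seurat scoring, which can label over half of these cells G1.

1. Retain those cells, because G1 merely means that both scores were negative. Occasional S and G2/M calls suggest early and late S.
2. Prepare a reference plate of the same line, including G1 controls, because progression markers transfer poorly. Separate each cell's chromatin from its RNA with carboxylic acid magnetic beads and sequence both, allowing four million amplified DNA reads.
3. Apply a two-state hidden Markov model to G1-corrected 40–80 kb bins to identify replication. Omit X, abnormal chromosomes and blacklisted regions, which distort counts.
4. Compute 100 × replicated bins / analyzed bins. Keep 10–90%, because the extremes are ambiguous.
5. Find markers by fitting log expression to this score with generalized additive models. To limit noise, require a false discovery rate under 0.05 and at least 1 TPM in 20% or more of cells.
6. Order barcodes with a diffusion map of these markers. Evidence for droplets is limited, so verify that the reference map follows replication and that Plk1 rises across barcodes.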